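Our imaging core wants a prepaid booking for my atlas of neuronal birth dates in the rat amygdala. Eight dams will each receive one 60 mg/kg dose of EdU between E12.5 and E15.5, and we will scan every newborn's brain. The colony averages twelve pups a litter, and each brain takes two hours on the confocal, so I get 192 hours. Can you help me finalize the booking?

Your hours depend on 96 pups that may not all arrive. A single EdU dose above roughly 25 mg/kg can reduce births below the colony average. Switch to 25 mg/kg before considering more dams, because 10 to 25 mg/kg largely preserves litters while marking neurons clearly. Calculate hours as 8 × 12 × r × 2, where r is the fraction of pups retained. At the lower dose, 192 is a reasonable provisional figure. The cutoff is not firmly known, so estimate r from your first litters, counting lost ones as zero, before paying.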